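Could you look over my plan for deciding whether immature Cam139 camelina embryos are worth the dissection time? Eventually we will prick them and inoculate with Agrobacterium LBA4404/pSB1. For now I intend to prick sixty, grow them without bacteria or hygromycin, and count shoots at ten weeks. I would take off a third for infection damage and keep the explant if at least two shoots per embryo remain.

Put the inoculation into your pilot. Without selection, these embryos give more than twice as many shoots when pricked and inoculated as when only pricked. Your count would start too low, and subtracting a third could make you discard a good explant.

Split the sixty among replicate dishes of both treatments, all with Timentin and no hygromycin, and count shoots per starting embryo at ten weeks. Extra shoots may or may not mean extra transgenic plants, so estimate those separately under hygromycin. Apply your two-shoot threshold to the inoculated dishes, undiscounted.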